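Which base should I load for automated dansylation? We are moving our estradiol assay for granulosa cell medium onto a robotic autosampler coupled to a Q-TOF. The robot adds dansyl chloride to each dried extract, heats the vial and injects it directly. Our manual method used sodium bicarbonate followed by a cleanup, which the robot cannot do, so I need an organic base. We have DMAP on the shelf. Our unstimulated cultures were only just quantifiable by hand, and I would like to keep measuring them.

Load quinuclidine, as the free base dissolved in acetonitrile. It should preserve your bicarbonate yield. With DMAP, expect roughly a third less dansyl product, which could put those unstimulated cultures out of reach. With pyridine-3-sulfonyl chloride, the penalty grows to more than half. You may see DMAP used successfully with MPDNP-F, but that is an activated aryl fluoride, and the right base depends on the tag.

Have the robot dispense at least enough base to take up the HCl formed, and program 15 minutes at 60 °C. Then vary base and heating time on replicate spiked extracts until the peak stops growing.

This advice rests on little data, so run your manual chemistry alongside it on equal amounts of estradiol, giving both the same desalting. Divide the quinuclidine product area by the bicarbonate product area and multiply by 100. You want about 100%. Do not normalize to a co-derivatized standard, which cancels the loss you are looking for.

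Lastly, route early-eluting base to waste, check suppression by post-column infusion, and redetermine your quantification limit in medium.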